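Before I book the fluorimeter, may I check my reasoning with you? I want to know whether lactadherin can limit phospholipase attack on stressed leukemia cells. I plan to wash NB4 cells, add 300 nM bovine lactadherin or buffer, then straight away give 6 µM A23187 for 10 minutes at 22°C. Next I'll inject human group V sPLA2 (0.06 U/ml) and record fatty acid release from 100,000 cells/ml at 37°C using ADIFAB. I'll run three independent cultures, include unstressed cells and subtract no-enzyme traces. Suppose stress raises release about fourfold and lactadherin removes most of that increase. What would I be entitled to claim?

Your key comparison is between stressed cells with and without lactadherin, so I would ask what else that addition changes.

One possibility is the readout. ADIFAB senses unbound fatty acid, and anything that soaks up the product would mimic inhibition. No-enzyme subtraction would not cancel this, because it removes background drift without correcting the response to newly released product. At your cell density, release might be roughly tens to hundreds of nanomolar, so a tight binder at 300 nM could matter. However, lactadherin recognizes phosphatidylserine headgroups and is not an established albumin-like fatty acid carrier, so it is unlikely to hide most of the increase. Provided your stock is free of carrier albumin, I would not expect trouble, and an oleate spike with and without lactadherin would confirm that in minutes.

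The other possibility is that the two groups experience different stress, since lactadherin is present before the ionophore. Simple sequestration is implausible, because A23187 is in twentyfold molar excess, and lactadherin has no obvious way to block the calcium entry it causes. It could affect later membrane rearrangement or vesicle shedding, but that would still be a way of limiting attack. It would affect your explanation of the protection, and adding lactadherin after the ten minutes would help distinguish the two.

You would be entitled to claim that 300 nM bovine lactadherin, present during ionophore treatment, suppresses most of the stress-induced increase in group V sPLA2 hydrolysis of NB4 cell membranes under these conditions. Masking of exposed phosphatidylserine-rich membrane is the likeliest explanation, although this experiment does not establish it or exclude a direct effect on the enzyme. Nor does it show improved survival or protection against other phospholipases. For the question you are asking, the design is sound, and I would book the fluorimeter.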